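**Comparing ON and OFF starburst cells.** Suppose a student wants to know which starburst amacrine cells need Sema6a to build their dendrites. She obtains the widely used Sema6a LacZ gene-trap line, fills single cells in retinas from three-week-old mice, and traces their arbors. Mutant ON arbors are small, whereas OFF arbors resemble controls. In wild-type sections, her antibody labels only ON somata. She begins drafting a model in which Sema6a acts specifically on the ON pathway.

Her model requires OFF cells to develop normally without any Sema6a, which she has not tested. This trap retains coding exons and apparently preserves enough function to spare OFF cells. Expect complete loss to shrink both arbor types, with juvenile OFF cells losing roughly half their area. The residual function is inferred from phenotypes, so she should assay correctly spliced RNA and full-length protein herself.

The essential experiment uses a germline deletion. She should mate males carrying a floxed early coding exon to Sox2-Cre females, backcross for about five generations while selecting against Cre, and intercross heterozygotes. After verifying protein loss on a western blot, she should trace both cell types in nulls, heterozygotes, wild types and trap homozygotes of equal age and background.

The staining also needs an independent check, because a section through the middle of a soma can miss protein near the dendrites. She should image whole OFF cells carrying tagged Sema6a at several ages. For now, her draft can say only that this allele revealed no OFF defect.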